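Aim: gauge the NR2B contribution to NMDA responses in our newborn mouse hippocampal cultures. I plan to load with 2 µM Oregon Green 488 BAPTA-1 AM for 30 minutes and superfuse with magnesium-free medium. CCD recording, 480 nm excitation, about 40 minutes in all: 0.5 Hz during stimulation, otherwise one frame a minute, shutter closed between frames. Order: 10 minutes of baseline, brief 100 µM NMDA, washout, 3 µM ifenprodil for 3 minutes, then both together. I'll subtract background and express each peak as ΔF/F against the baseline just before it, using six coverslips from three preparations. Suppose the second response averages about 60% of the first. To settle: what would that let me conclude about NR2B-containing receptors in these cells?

If this experiment misled you, it would probably be because something besides ifenprodil shrank the second peak, which would look the same on all six coverslips. Bleaching is one candidate, but the shutter is mostly closed and you will collect only about 40 resting frames plus two short bursts. Losing dye also reduces ΔF and F together, so your background subtraction and fresh baseline largely cancel it. It is very unlikely to explain a 40% fall.

The first NMDA application could itself weaken the second, through receptor rundown or lingering calcium that raises the new baseline. After a brief pulse and several minutes of washout, recovery should be largely complete. Some decline is plausible, but 40% would be a lot in healthy cells whose fluorescence has returned to rest. Check that return in your traces. Two NMDA pulses with vehicle between them would measure any remaining drift.

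The conversion from fluorescence to receptor activity matters more for the exact number. This dye has a Kd of roughly 170 nM, so 100 µM NMDA without magnesium may push it towards saturation, making a large reduction in calcium entry look smaller. Ifenprodil also blocks NR2B receptors incompletely, particularly those that contain NR2A as well. Both effects would tend to understate the NR2B contribution, and neither would create an apparent block.

You could reasonably conclude that these cells have functional NR2B-containing receptors that contribute substantially to the NMDA-evoked calcium response, as expected for young hippocampal neurons. At 3 µM, ifenprodil is suitably selective for that conclusion. Report that it reduced peak ΔF/F by about 40%, without equating this to 40% of the receptors or assigning the remainder to NR2A. The true NR2B share may well be larger.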